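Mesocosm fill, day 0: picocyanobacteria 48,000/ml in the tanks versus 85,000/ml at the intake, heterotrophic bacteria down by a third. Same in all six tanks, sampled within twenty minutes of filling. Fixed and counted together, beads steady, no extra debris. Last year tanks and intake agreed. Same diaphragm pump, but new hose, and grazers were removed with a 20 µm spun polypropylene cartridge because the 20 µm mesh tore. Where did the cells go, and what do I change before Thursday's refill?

They are most likely in the spun cartridge. It is a depth filter with a nominal rating, so its thick fibre bed catches many particles well below 20 µm, whereas mesh lets them through. Losing 44% of the picocyanobacteria and a third of the smaller heterotrophs fits that. Twenty minutes is too short for grazing or settling, and steady beads argue against a counting error.

The new hose is a distant second, through cells sticking to it or something leaching, but the lack of debris argues against lysis. The pump worked last year.

To confirm before Thursday, run the system at filling speed and take triplicate samples at the intake, after the pump and hose with the cartridge removed, and at the same outlet with it fitted. Fix and count them together. A drop only with the cartridge settles it. If the hose alone loses cells, return to last year's type or use well-flushed, food-grade tubing.

For the refill, I would do the following:

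- Replace the cartridge with 20 µm woven nylon mesh, and buy a spare. A plankton net or monofilament bag of the same aperture works, but avoid felt bags and 20 µm pleated polypropylene, which also trap small cells among their fibres.
- Use a large area, supported and partly submerged so the pump pulses cannot tear it. A 200 µm screen upstream takes some of the load.
- Rinse the mesh whenever flow slows, because a clogged screen starts retaining small cells.
- Drain and rinse the tanks, then count the intake and screened water before filling. Aim for agreement within about 10%.

If 20 µm mesh cannot arrive in time, borrow a stainless steel sieve of that size, or use 30 to 50 µm mesh and accept more microzooplankton. A coarser spun cartridge may still remove cells. If you must use a cartridge, try 35 µm pleated polypropylene, which can pass nearly all picocyanobacteria but may also admit more grazers. Products vary, so count both in the filtrate before filling.

I would not keep the present water as an equivalent starting community, since the cartridge probably removed even more of the nanoflagellates and larger phytoplankton. Compare their counts on Thursday too.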